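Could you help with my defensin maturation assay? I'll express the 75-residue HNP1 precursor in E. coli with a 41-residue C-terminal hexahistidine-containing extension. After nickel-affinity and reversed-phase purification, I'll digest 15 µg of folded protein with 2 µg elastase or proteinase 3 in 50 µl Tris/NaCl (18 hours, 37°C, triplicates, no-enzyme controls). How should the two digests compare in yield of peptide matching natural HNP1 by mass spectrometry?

I'll start with where HNP1 sits in this construct. It is the last 30 residues of the 75-residue precursor, so natural maturation only has to remove the N-terminal propiece. With 41 residues added at the C-terminus, a matching peptide needs a second cut, exactly after the final cysteine. Neither purification step removes that extension.

Could either enzyme make that cut? Both favour small aliphatic residues such as valine and alanine. Here the final cysteine is disulfide-bonded to the cysteine at position 2 and adjoins another bonded cysteine, so the junction sits against a compact, protease-resistant core. Even with this much enzyme for 18 hours, I expect cuts within the flexible extension, leaving a stub.

Following the material onward, I should get defensin cores with processed N-termini and assorted C-terminal tails. They might look mature on a gel, but they would miss the natural oxidised mass of about 3,442 Da. The no-enzyme controls would look fine and would not reveal why.

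So I expect little or no authentic HNP1 from either digest, and the yields would not rank the enzymes' ability to mature the natural precursor. I would move the tag to the N-terminus, ideally remove it before digestion, and place a stop codon directly after the final cysteine. After confirming folding, I would compare the digests by LC-MS against an HNP1 standard. With the present construct, I could only assess N-terminal processing, by sequencing the tailed products.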